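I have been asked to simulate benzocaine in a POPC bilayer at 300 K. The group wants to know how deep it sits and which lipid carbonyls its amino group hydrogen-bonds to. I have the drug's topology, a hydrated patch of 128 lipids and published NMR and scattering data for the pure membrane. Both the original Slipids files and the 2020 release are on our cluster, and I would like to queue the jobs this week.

The two esters of POPC should sit at different depths, with sn-1 further in. They are my ruler, so the model must preserve that offset. The 2020 release tempts me with better headgroup and glycerol order, but it levels the esters, roughly quadruples the sn-1 order error and falsely splits that chain's C2 and C3 hydrogens. Area per lipid barely moves, so my usual check would miss this.

I'll start from the original and run both versions without drug, using identical settings and 1.4 nm cutoffs. For each hydrogen I need S = ⟨3cos²θ − 1⟩/2, with θ between the C–H bond and the bilayer normal. I'll average absolute deviations from NMR separately for headgroup plus glycerol, sn-1 and sn-2, and flag sn-1 C2 or C3 pairs differing by over 0.02. Then I'll check that |z(sn-2)| − |z(sn-1)|, using ester distances from the bilayer center, is positive beyond its block-averaged uncertainty.

Glycerol contacts will stay uncertain with the original. The expected offset rests on structural reasoning, and effects on solutes are untested, so any carbonyl preference needs repeating with both versions.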